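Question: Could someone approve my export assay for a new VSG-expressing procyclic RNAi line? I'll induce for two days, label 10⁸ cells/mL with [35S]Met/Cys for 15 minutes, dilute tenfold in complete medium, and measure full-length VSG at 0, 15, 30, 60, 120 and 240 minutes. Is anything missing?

Best answer: Your zero assumes that a competing process has finished. When one lingers, it contaminates the rate you calculate. Electrophysiologists meet this in a chloride channel mutant whose "disabled" slow gate still shuts, dragging down the fast gate's apparent opening rate.

Your competitor is labeling, which in some such lines continues up to 30 minutes past dilution. Your reference would be too low, and export would look sluggish.

Have cycloheximide waiting in the warm chase medium, then mix and chill the zero sample immediately. Find the lowest effective dose in a 30-minute pilot, trying none and 10–100 µg/mL final in induced and uninduced cultures. Drop the drug only if full-length plus released VSG stays flat without it.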